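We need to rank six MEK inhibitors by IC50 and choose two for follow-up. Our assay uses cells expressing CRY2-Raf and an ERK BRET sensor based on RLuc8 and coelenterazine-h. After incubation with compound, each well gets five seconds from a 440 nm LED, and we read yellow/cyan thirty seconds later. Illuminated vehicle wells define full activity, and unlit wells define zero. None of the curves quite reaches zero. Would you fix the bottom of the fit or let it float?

Your reading comes just thirty seconds after 440 nm illumination. Such light can dim RLuc8/coelenterazine-h for up to about two minutes and inflate yellow/cyan regardless of ERK. Unlit wells miss this offset, so forcing the curves to zero could distort your IC50s.

Rerun with one narrowband 490 nm pulse of 100 ms, starting near 55 µW/cm², which can activate CRY2 while sparing the luciferase. These settings are not widely validated, so confirm activation and check that identically pulsed wells with sensor and substrate, but no CRY2, stay flat. Then refit and rank.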